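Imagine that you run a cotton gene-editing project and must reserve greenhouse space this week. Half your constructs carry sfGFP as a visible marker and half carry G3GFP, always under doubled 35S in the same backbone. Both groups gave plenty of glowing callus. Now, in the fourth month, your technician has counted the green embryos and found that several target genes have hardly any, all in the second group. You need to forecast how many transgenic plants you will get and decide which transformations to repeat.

Equal brightness in cotton callus does not guarantee equal brightness in the embryos that grow from it. G3GFP tends to wash out at that transition, while sfGFP and Clover keep shining. So if you simply multiply green embryos by your usual survival rate, you may book too little space and repeat months of successful work.

Some of you will blame the promoter, having heard that 35S is weak in early seed embryos. But look at the sfGFP plates. The same doubled promoter is lighting up somatic embryos of the same age. Suspect the protein first.

Keep the faint material. Take several independent lines per marker and image their remaining callus and their embryos, matched for stage, without touching the settings. Subtract empty-vector background and divide the G3GFP signal by the sfGFP signal. A consistently smaller ratio in embryos supports a reporter problem. Do check, because this pattern is known from just one cultivar.

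Next, test faint lines by PCR, with a western blot before anyone claims silencing. Forecast from confirmed transgenic lines, and repeat only the targets that are still short, this time with sfGFP or Clover.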